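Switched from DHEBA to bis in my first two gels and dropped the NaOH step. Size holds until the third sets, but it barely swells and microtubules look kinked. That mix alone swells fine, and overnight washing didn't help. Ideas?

Most likely your first two networks are now restraining the third. NaOH used to cut them, but bis leaves them intact, and uneven restraint would explain the kinks. Uncleaved gels can work, so I'd check these in order:

1. The networks may be bonded together. Bis leaves unreacted vinyl groups that the next gel grafts onto, and washing cannot remove them. After each of the first two gels, consume them with 0.2% each of APS and TEMED in monomer-free water for 2.5 hours at 37 °C. Wash for 30 minutes at 37 °C and 30 at room temperature so leftover initiator doesn't set the next mix early. Some uncleaved recipes swell well without this, so it may not be the whole fix.
2. There may be too much crosslinker, especially if you kept the DHEBA percentages. Try about 0.05 to 0.075% bis in the first gel and 0.025% in the neutral gel. Going lower can make gels fragile.
3. The third monomer may be diluted inside the composite, even though it swells well alone. Give it three 30-minute exchanges on ice, keeping the gel about 1 mm thick or less and adding initiator only to the last.

To separate these, run blank gels with your current recipe, quenching, lower bis, and both changes, measuring each before and after the final swell. If none improves, test the longer soak. Then confirm the winner on cells, since good swelling doesn't guarantee smooth microtubules, and check that any labels added before a quench survive it.

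If you need data soon, return to DHEBA in the first two gels and cleave with 0.2 M NaOH for an hour after the third sets.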